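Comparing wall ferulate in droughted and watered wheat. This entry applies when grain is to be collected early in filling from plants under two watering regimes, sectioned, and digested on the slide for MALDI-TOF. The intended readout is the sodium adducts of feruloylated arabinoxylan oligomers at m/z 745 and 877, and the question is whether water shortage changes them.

The standard digest uses only xylanase, and in young grain it can make a change in acetylation look like a change in ferulate. In one cultivar at least, near 245 degree-days, it yields strong acetylated ions at 743 and 875, whose M+2 isotopes land on the target masses. Feruloylated peaks cannot be picked out in that digest. They can be seen, faintly, when acetylxylan esterase accompanies the xylanase.

To diagnose the problem, look for ladders with 42 Da spacing in a xylanase digest from each watering regime. Check both, because drought can shift development, and the ladders are absent by maturity in that cultivar.

Wherever you find ladders, add the esterase. Mix desalted GH11 endoxylanase, at 4.6 U/mL, with a trial amount of desalted Orpinomyces CE6 acetylxylan esterase. Apply 0.3 µL/mm² by spraying to a 60 µm section, and give the next section xylanase only. Hold both at 40 °C for 3 h in a water-saturated chamber. Compare their mean spectra, stepping up the esterase until no ladder remains.

If the target peaks persist above noise, fix the dose there. If they leave with the ladders, they must not be reported as ferulate. In that event, treat mature grain with the esterase to learn whether the preparation strips ferulate.

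Moving to a higher-resolution instrument does not excuse you from the paired digests. The esterase may merely clear overlapping peaks, but it could also create the target ions, for example by deacetylating heavier feruloylated oligomers.

Low intensity does not mean the digest has failed, as these peaks normally fall below about a hundredth of the nonferuloylated signal. Pool pixels by tissue unless single pixels show a usable peak. Full retention of ferulate is not assured, so avoid presenting intensities as total content.

Compare droughted and watered grain using one esterase dose that clears the ladders in both, and read acetylation from the xylanase-only sections.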